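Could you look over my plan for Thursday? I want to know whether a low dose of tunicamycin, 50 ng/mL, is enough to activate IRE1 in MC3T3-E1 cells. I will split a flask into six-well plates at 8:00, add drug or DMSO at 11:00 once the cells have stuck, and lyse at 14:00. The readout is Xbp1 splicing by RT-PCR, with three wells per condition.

Seed on Wednesday, at least 24 hours before dosing, and sparsely enough to stay subconfluent. Passaging alone makes MC3T3-E1 cells splice a substantial share of their Xbp1. This peaks about 6 hours after plating, exactly when you would lyse, and returns to baseline by 24 hours. Your DMSO wells would therefore be far from resting, which could hide a small tunicamycin effect. Lifting with EDTA instead of trypsin will not help, because the response tracks attachment and spreading. Keep Thursday's dosing and lysis times, and harvest both groups together.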